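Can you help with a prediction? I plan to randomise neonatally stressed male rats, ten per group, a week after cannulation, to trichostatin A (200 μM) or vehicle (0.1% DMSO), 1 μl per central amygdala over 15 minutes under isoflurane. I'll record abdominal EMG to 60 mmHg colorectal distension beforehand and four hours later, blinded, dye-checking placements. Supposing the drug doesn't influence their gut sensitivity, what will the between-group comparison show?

Colorectal distension evokes a reflex abdominal contraction, and the EMG measures its strength. The central amygdala modulates that reflex, so the infusion, solvent or anaesthetic could conceivably shift it. To produce a false drug effect, though, they would have to differ between groups. Both of yours receive the same cannulation, volume, infusion time and isoflurane, with the drug delivered in the same vehicle, so any such shift cancels. In addition, 0.1% DMSO is very dilute and isoflurane's effects should have largely worn off by four hours, so the reflex should remain readily measurable.

You should therefore see no difference between groups beyond sampling noise. Both should retain whatever hypersensitivity the neonatal stress produced, and any drift from baseline due to the procedure or repeated distension should be similar in each. Compare the four-hour responses with baseline as a covariate, excluding misplaced cannulae while still blinded. Expect an estimated difference near zero, with the usual one-in-twenty chance of a false positive at a 5% threshold.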